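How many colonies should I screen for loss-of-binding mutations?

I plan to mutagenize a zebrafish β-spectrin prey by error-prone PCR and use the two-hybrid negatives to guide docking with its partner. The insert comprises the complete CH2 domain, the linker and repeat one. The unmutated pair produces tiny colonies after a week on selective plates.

Fix the starting construct before calculating coverage. With growth that poor, trivial defects will score as lost contacts and misdirect your docking.

Omitting CH1 still leaves a possible brake on binding, namely the opening helix of CH2. Identify it from a structural alignment, start a new insert directly after it, and keep your current endpoint. This can strengthen β-spectrin interactions dramatically, though your pair needs its own test. Compare old and new preys over increasing 3-aminotriazole concentrations. If the shorter one is stronger, similarly expressed and still bait-specific, mutagenize that one.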